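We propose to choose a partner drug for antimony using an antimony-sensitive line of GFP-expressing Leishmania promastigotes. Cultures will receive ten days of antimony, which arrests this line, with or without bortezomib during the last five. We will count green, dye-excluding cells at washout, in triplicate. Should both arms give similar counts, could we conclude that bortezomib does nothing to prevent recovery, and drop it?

I would not accept that conclusion, because it concerns an outcome later and more demanding than the one measured. A reassuring signal can survive the loss of what it supposedly represents. A little soap-like additive, for example, steadies light scattering from thawed protein even though almost none remains soluble.

Here the reassuring signal is the green cell, and the unmeasured outcome is regrowth. You could overestimate recovery and discard a useful partner.

On this schedule, sensitive promastigotes can stain almost as well as antimony-only controls yet mostly fail to regrow. Staining can even rank lines opposite to their recovery, and the cause is unknown.

Please add independent washed cultures for every line, dose and schedule, including antimony alone. Inspect them weekly, and compare the fractions regrown at three weeks, with binomial intervals. Confirm that controls regrow and positives survive passage, and hold negatives past five weeks before judging bortezomib.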